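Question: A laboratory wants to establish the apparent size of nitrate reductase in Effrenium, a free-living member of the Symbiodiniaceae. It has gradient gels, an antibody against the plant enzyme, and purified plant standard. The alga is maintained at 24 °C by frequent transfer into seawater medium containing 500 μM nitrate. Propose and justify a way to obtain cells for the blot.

Model answer: The task requires a visible amount of an enzyme, while the available cells are fully acclimated to its substrate. Their growth suggests that the reaction is fast enough, but doesn't reveal how much catalyst is present. An undetectable quantity might suffice. Harvesting the maintenance flasks could therefore leave no band to size, and suggest wrongly that the antibody cannot recognise the Effrenium protein.

In the related Symbiodinium and Breviolum, steady growth on nitrate yields weak or absent bands, for reasons not yet established, whereas resupply after starvation yields strong ones. Effrenium may behave likewise, so a blank from maintenance cells would prove neither a technical fault nor an inability to assimilate nitrate.

Run a pilot with three exponential cultures. Retain replete samples, withhold nitrogen for four days, and sample again. Restore 500 μM nitrate as the sole nitrogen source, keep the lights on, and harvest three and six hours later. Blot these beside the plant standard. If necessary, vary the starvation and harvest times to seek a low baseline and a repeatable rise, then verify the rising band by mass spectrometry before reporting its size.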